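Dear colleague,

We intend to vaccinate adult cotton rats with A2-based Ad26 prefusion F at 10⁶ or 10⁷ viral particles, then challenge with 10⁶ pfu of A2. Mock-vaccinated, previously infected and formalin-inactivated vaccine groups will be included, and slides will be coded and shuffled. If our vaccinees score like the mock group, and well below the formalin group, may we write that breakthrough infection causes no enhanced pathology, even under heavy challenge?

Dear colleague,

Observer bias is the customary objection to histology, and your coded slides dispose of it.

Look instead at the assumption that a harsher test must produce partial failures. When protection behaves like a switch, extra pressure can leave it intact while disturbing the measurement in everyone. You then have a noisier baseline and still no failures to examine.

That is what to expect here. Almost every rat that seroconverts to this vaccine keeps its lungs free of culturable A2, whether you give 10⁵ or 10⁶ pfu. The larger inoculum also tends to increase alveolitis in vaccinees and controls alike, which could obscure a small difference. Your result would describe protected animals, and your sentence about breakthrough would be unsupported.

To address it, challenge seven weeks after vaccination with RSV B Wash 18537 at the ordinary 10⁵ pfu, and put most animals at 2×10⁵ to 6×10⁵ particles, favoring the lower end. You need both changes, because at your present doses cross-protection nearly eliminates B breakthrough too. Pilot your lot for about three quarters seroconversion, and retain a protective-dose group. Collect lungs on day five, and base the statement on the rats that have both prechallenge antibodies and lung virus, comparing them separately with all three controls.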